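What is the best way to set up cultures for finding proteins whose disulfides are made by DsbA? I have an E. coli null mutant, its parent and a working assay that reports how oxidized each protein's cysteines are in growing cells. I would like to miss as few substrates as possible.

Most people would start with equally shaken flasks, but in air some substrates form disulfides without DsbA and so appear independent of it. Instead, inoculate both strains thinly into completely filled, sealed screw-cap tubes, and keep a shaken pair alongside. Quench with ice-cold TCA immediately on opening, then compare the strains within each condition. Substrates masked by air should be less oxidized in the sealed mutant, although they may not need DsbA aerobically. The evidence is limited, so check that sealing makes OmpA markedly more reduced in the mutant alone.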